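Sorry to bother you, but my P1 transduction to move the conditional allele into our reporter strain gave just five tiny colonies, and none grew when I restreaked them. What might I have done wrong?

You may have done nothing wrong. Those colonies were probably background, and my first suspicion is that the conditions weren't permissive for the allele.

1. Keep conditions permissive during recovery, selection and restreaking. That usually means 30 °C for a temperature-sensitive allele, or inducer throughout for a depletion allele. Streak the donor on the same plates, and if it struggles, fix the conditions or antibiotic concentration first.
2. Leftover P1 may have killed real transductants. After 20 to 30 minutes of adsorption with 5 mM calcium chloride, add citrate to 100 mM, wash, and recover for one to two hours with citrate present. Include 5 mM citrate in both selection and restreak plates.
3. The lysate may be weak, as often happens with sick donors. Try 1, 10 and 100 µL per 100 µL of cells, and remake it if the titer is well below 10⁹ PFU/mL.

Next time, include cells-only and lysate-only controls, transduce a wild-type recipient in parallel, and allow two to three days for colonies. If only the wild type works, check that your reporter strain isn't recA or P1 resistant, and try moving the reporter into the conditional strain instead.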